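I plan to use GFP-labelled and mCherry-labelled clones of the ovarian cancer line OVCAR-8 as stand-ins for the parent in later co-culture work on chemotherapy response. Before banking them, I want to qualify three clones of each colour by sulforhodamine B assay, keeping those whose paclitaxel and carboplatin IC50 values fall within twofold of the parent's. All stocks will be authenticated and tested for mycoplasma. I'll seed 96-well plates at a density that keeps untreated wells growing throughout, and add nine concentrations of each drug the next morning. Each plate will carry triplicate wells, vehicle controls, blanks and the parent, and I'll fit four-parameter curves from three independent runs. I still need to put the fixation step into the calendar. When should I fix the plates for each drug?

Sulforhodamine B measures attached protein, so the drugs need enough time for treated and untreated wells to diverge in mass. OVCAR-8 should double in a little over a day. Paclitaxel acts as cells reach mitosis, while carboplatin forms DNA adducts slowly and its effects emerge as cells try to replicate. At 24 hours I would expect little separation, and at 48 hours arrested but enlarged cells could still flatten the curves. By 72 hours nearly every cycling cell should have met paclitaxel in mitosis, but would a carboplatin difference have surfaced by then? Cells carrying platinum damage can stay arrested and attached for days. If the parent's cells were going to die and a clone's were going to recover, both could still stain about equally on day three. Sharing a plate would not expose that, and three runs would simply repeat the same early reading. Matching paclitaxel curves would say nothing about it either.

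That risk matters here because a clone passes when I see no difference, so stopping too soon could put a resistant clone in the bank. Every clone therefore needs a longer carboplatin exposure, however ordinary it looks early on. Two more days should allow more doomed cells to detach and true survivors to gain mass.

I'll fix with cold trichloroacetic acid at 72 hours after dosing for paclitaxel and at 120 hours for carboplatin, and apply the twofold rule at those times. I'll set the carboplatin seeding density so that untreated wells grow for all five days.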